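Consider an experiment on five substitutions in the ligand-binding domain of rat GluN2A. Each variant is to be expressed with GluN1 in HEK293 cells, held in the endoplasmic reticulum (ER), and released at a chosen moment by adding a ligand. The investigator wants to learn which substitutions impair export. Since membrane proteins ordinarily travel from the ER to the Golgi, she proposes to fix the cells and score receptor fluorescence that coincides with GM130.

The proposed score could classify even wild type as retained. In HEK293 cells, GluN1/GluN2A arrives at the plasma membrane within about an hour of release, yet shows no detectable Golgi accumulation on the way. Staining the receptors that have arrived is therefore the best default.

**Prepare the cells.** Attach extracellular mNeonGreen and the ARIAD retention module to GluN1-1a, a splice variant unable to leave the ER alone. Cotransfect it with untagged GluN2A at 1:2, and begin release about 24 hours later with 1 µM ligand.

**Establish normal behavior.** Results are not uniform across laboratories, so measure wild-type surface staining and Golgi enrichment at 0, 15, 30 and 60 minutes. Enrichment is the mean receptor intensity inside the Golgi mask divided by the mean outside. GluN1/GluN3A, which becomes enriched by about half an hour, provides the positive control. Troubleshoot release and staining if that control is flat or nothing reaches the surface. Colocalization is justified only when the receptor under study shows its own rise.

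**Stain the variants.** After 60 minutes of release, fix for seven minutes in 4% paraformaldehyde. Apply anti-mNeonGreen and a spectrally distinct secondary without permeabilizing, so that only external tags are labeled, and then refix. Untreated cells for each variant and ligand-treated cells carrying only tagged GluN1-1a should be essentially unstained.

**Quantify delivery.** Divide background-subtracted surface intensity by native mNeonGreen fluorescence in each cell, aiming for 50 or more cells per condition from independent transfections. Normalize to released wild type, and analyze log-transformed ratios with variant and ligand as factors. A moderate defect removes roughly a third of the signal, whereas a severe one leaves about a tenth or less. Where internalization could explain a loss, add an antibody-uptake assay.

The investigator should compare her five substitutions by their net surface delivery at 60 minutes.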